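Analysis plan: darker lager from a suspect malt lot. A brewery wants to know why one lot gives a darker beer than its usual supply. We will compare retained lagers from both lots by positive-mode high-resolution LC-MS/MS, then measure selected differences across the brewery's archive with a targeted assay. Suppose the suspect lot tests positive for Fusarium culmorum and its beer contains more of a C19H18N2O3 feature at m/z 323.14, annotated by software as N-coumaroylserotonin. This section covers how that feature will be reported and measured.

**Rationale.** In small-scale lager from barley heavily inoculated with F. culmorum, the elevated feature with this formula is not N-coumaroylserotonin, despite a similar spectrum. Whether that carries over to a naturally infected commercial lot isn't established, so we will examine the brewery's own beer. Relying on the annotation could give the client a wrong name and an assay that misses the compound.

**Identity.** Before fixing transitions, we will collect MS/MS of m/z 323.14 from suspect-lot extract alone and fortified with authentic N-coumaroylserotonin. Retention and the acyl ion will decide the assignment. The standard gives 147.04, whereas the compound in the experimental lager elutes elsewhere and gives 131.05.

**Decision.** If the native peak agrees with the standard in retention and diagnostic fragments, we will build the assay on the standard. If it elutes separately and gives 131.05, we will report a putative oxygenated cinnamoyl-serotonin derivative and try 323.1 → 131.05. We will assess that transition's sensitivity and selectivity in beers from the suspect and uninfected lots, and proceed to the archive if it performs adequately.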